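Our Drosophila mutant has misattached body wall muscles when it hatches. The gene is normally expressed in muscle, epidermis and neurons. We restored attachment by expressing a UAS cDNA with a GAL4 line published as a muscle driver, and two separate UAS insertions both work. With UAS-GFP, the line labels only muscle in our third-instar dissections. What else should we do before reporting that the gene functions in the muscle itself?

First find out where that GAL4 line is active in embryos. Attachments form days before the stage you dissected, and transient expression in tendon cells could explain the rescue. Both UAS insertions would share that expression.

Cross the driver to a reporter and image whole embryos from before muscle migration through attachment. If other tissues are labeled, screen for a cleaner driver and repeat the rescue. Check its onset too, since a late driver can fail even in the correct tissue. Then test necessity by muscle-specific depletion, confirming that neighbors retain the protein and that each component alone is harmless.

Your line may prove clean, but worms show why you should look. The supposedly excretory-specific pgp-12 and glt-3 promoters also label other embryonic tissues, so rescue at hatching needs confirmation with the T28H11.8 promoter or targeted depletion. ZF1 depletion there requires a tag-only control because endogenous ZIF-1 degrades tagged proteins early, plus zif-1(gk117) if the protein is needed then.

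For now, describe your result as consistent with action in muscle.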